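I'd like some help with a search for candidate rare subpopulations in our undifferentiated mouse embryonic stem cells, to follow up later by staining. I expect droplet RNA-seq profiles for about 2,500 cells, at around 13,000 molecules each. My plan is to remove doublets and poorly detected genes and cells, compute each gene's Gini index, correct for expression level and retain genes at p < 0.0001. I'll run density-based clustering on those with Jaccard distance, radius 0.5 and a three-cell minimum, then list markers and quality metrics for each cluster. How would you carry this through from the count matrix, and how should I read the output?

The obvious reading is that a small cluster sharing several high-Gini genes is a candidate rare state. To get there, filter the matrix, normalise for depth and calculate each gene's Gini index. Fit a LOESS trend against log maximum expression, convert the residuals to one-sided p-values using a normal approximation, and keep genes below 0.0001. Binarise their expression, calculate Jaccard distances and run DBSCAN with radius 0.5 and minimum three, setting aside cells that express none of those genes. Expect most cells to be in a bulk group or unassigned, with perhaps a few tiny clusters. For each, tabulate size, markers, molecule counts, detected genes, mitochondrial fraction and doublet score.

Could a tiny cluster exist only because of which other cells were sampled? The distance between two cells depends only on their own profiles and the gene list, so the others act mainly through gene selection. Swapping some ordinary cells among 2,500 barely shifts the trend, and a gene strongly confined to a few cells stays extreme. Borderline genes may come and go, but a cluster supported by several strong markers should persist.

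The straightforward reading therefore holds. Prioritise clusters with normal quality metrics and coherent markers, such as Zscan4 genes with Tcstv1 and Tcstv3 for a two-cell-like state. Three cells represent only about 0.1% of the sample, so plan to score many thousands when you co-stain for the best two markers.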